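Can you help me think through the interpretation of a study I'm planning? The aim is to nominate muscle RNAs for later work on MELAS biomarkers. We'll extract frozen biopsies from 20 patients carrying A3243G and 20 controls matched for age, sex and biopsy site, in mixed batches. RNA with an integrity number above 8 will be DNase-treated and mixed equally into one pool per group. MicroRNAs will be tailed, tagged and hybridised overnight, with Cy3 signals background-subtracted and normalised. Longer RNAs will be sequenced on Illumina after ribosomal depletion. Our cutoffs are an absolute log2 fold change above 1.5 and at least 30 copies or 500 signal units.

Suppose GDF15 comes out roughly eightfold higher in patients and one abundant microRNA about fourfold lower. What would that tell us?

Each pool approximates the average RNA composition of its 20 donors, so the first question is whether measurement could create these differences. Tailing, hybridisation and library preparation favour some sequences, but each RNA is compared with itself, so those biases largely cancel. With intact RNA, mixed extraction batches and signals well above background, residual errors are unlikely to reach fourfold or eightfold. Array saturation for an abundant microRNA would tend to shrink a difference.

Unusual donors do not necessarily cancel, and pooling hides them. One patient would need roughly 140 times the control level to produce the whole GDF15 increase, or four would need about 36 times. Uneven contributions are plausible for such an inducible gene, particularly as mutation load varies. However, GDF15 induction is an established response to mitochondrial stress, so this would more likely reflect variable disease than a false lead. The microRNA fall cannot come from a few patients, since even complete loss in five would lower the mean by only a quarter. A single control would need roughly 60 times the usual level to explain it, which is unlikely for a normally abundant RNA.

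Tissue composition also survives matching, because diseased muscle may differ in fibre type, fat or blood content. Simple dilution would require about three quarters of the muscle RNA to be replaced to give a fourfold fall, which is improbable. Composition would matter more if the microRNA proved specific to blood cells or one fibre type.

The result would support nominating both RNAs. Their log2 changes of about +3 and −2 pass the fold cutoff and, provided the abundance thresholds are met, probably reflect real differences in average biopsy levels. One pool per group cannot establish between-person variability, diagnostic accuracy or specificity for MELAS. Individual RNA aliquots should therefore be kept for RT-qPCR as the first follow-up.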